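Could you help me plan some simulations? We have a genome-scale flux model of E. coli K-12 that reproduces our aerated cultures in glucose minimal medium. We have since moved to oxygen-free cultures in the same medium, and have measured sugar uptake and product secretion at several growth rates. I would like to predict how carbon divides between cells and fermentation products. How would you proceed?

Replace the aerobically fitted ATP maintenance before predicting anything. It totals roughly 70 mmol/gDW/h during rapid aerobic growth, against a nearly constant 20 anaerobically, so merely shutting off oxygen diverts too much carbon into products.

For each culture, close oxygen, fix measured growth and succinate secretion, and find the total maintenance at which minimum glucose uptake matches yours. Fit a line against growth rate, allowing it to be flat. Its slope replaces the growth-associated cost, and its intercept replaces the non-growth-associated cost.

Reports from other groups are mixed, so validate against acetate, ethanol and formate rates left out of the fit.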